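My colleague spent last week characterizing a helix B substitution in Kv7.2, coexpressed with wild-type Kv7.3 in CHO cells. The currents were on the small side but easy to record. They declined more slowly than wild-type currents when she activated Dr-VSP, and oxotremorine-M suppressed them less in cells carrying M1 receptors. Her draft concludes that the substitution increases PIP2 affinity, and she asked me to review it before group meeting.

A channel can withstand both kinds of depletion and still require extra PIP2, possibly because it exchanges the lipid slowly. Her small currents hint that the conclusion is backwards. She should record current density at +40 mV with and without PIP5K, using identical channel DNA amounts, and divide the boosted mean by the basal mean. If the mutant gains more than wild-type heteromers, reaches their level and has normal surface expression, its apparent affinity is lower. For now, her draft can claim only reduced sensitivity to depletion, with decay reported separately as kinetics.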